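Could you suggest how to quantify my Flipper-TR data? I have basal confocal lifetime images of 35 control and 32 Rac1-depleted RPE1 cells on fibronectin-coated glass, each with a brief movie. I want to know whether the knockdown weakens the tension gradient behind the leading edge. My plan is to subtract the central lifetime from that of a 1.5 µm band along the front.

Your band would sit inside a high-lifetime rim that appears whether or not an edge protrudes. The likely source is free membrane at the outline, which reads about 0.25 ns above membrane adhered to glass. Since the real gradient totals only about 0.2 ns, cells that had lost it entirely could seem to retain much of it. Measure the long decline behind the rim instead.

1. Use the movies to mark protruding and retracting sectors.
2. Average lifetime in 0.5 µm bins of distance d from the nearest edge.
3. Find where the pooled rear profile levels off, probably at 2–3 µm, and discard that width at the front too.
4. Fit τ(d) = a − G·d per cell from there to 10–12 µm, stopping earlier if the pooled profiles flatten. Use one window for both groups.
5. Compare G between groups. Persistent migrators should give roughly 0.01–0.02 ns/µm.

These windows have not been benchmarked, so check that rear slopes are near zero and that trimming another micrometre barely changes G.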